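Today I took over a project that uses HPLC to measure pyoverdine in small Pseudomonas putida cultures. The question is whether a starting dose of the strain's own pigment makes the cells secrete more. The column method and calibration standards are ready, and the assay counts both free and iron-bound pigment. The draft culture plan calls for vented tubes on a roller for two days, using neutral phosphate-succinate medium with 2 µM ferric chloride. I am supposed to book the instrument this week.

A quick run could have me reporting suppression by a compound that actually stimulates synthesis. The untreated ferric tubes would be hungry for iron and full of pigment, while dosed cells would get iron through the supplement. Good chromatography cannot repair that comparison.

I will base the test on 2 µM ferrous sulfate, which, when fresh, can keep production off for two days in air without a chelator. Each tube gets iron-free medium and then 0, 1 or 10 µM pyoverdine. After that comes just-dissolved, filtered 1 mM FeSO₄, at 10 µL per 5 mL. This order lets the pigment catch iron before it precipitates. I will inoculate sparingly and roll ferric tubes alongside.

For each supernatant, I will convert peak areas to total concentration, deduct the starting dose, and compare with the control for that salt.

I cannot assume that behavior known from a single strain carries over to our tubes. Before booking, I will check that undosed ferrous cultures grow essentially unpigmented, and adjust to the lowest repressing iron level if necessary.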